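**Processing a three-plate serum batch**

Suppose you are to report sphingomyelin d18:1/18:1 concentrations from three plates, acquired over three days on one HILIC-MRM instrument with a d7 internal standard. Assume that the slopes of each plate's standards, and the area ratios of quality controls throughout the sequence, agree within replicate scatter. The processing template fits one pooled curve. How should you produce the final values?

An area ratio gives the right concentration only if the slope used matches the response at the time of injection. In long HILIC batches that slope can drift, most often for sphingolipids, even with a deuterated analogue. When slopes and control ratios move together, samples need their nearest curve. Here both are steady, so the pooled curve is adequate.

1. **Record the slopes and control ratios.** Their agreement shows that the response held across all three plates.
2. **Fit the pooled curve as usual.** The separate curves estimate the same slope, so there is no trend for local calibration to correct.
3. **Calculate (area ratio − intercept) ÷ slope for each sample.** Apply the normal range checks, because the fit only supports values within its calibrated range.
4. **Note the plates and instrument in the batch record.** The agreement applies to them, and later batches will carry their own curve on each plate.
5. **Release the results.** No drift correction is needed, so report the pooled-curve concentrations.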